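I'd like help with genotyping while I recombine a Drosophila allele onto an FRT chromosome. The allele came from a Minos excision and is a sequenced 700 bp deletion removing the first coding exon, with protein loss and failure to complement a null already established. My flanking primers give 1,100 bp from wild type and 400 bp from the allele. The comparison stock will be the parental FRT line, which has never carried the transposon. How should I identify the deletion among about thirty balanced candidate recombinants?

Ordinary PCR is the right tool. Band size misleads when a normal-length product from a new Minos excision is taken as proof that the gene works, since such lines can still lack protein. You are following a defined deletion whose effect is established, and your comparison stock never went through an excision.

1. Extract DNA from a fly or two from each balanced stock.
2. Amplify with your flanking primers. Include a known deletion heterozygote, the parental FRT line and a water blank.
3. Separate the products on a gel of about 1.5% agarose.
4. Score stocks with the 400 bp product as carriers. The balancer should contribute the 1,100 bp band, though it may be faint because the shorter product amplifies more readily.
5. Score stocks showing only 1,100 bp as noncarriers, provided the heterozygote control worked. Repeat any empty lanes.
6. Confirm the FRT in carriers by its usual selection or a separate PCR.

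There is no need to stain the thirty candidates. Keep two or three stocks carrying both the deletion and the FRT, and discard the rest.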